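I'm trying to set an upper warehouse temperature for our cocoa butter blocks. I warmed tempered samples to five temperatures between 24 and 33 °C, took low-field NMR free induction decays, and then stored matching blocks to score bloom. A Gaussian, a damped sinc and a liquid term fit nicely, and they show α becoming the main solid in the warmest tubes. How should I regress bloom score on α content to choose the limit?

These decays arise from protons in crystals, which lose their signal within tens of microseconds, and from more mobile protons, which relax slowly. Stable crystals apparently give a more complicated shape than one sinc, so your Gaussian collects the excess. In partly melted fat this can make α appear dominant when it is absent, and your regression would inherit the error.

Remeasure first, appending a full CPMG train to 100 µs of free induction decay. Solve for non-negative amplitudes on fixed grids. Allow α only 20 Gaussians, exp[−½(t/T)²], between 11 and 13 µs. Give β/β′ 40 terms exp[−½(Bt)²]·sin(At)/(At), with A from 0.145 to 0.190 rad/µs, together with 100 exponentials from 17 to 45 µs. Space the Gaussians and sincs linearly and all exponentials logarithmically. Add 100 exponentials each for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Tune B on a tempered sample and lock it.

Normalise the class sums to their total. A few percent α may still be spurious, and validation is thin, so check warm replicates by diffraction. If α is absent, relate bloom to temperature and melted fraction instead.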